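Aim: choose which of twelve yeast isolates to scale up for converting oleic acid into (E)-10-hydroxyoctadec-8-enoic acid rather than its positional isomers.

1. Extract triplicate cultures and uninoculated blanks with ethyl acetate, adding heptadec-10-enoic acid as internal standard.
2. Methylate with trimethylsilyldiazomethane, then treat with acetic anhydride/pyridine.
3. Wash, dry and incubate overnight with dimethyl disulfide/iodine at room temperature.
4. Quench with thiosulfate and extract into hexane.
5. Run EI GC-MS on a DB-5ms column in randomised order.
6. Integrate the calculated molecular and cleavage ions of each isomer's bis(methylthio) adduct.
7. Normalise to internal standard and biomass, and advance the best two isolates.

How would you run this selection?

For this ranking to work, each isomer must reach its predicted adduct in a comparable yield. Ethyl acetate should recover these hydroxy acids similarly, and methylation and acetylation should finish with ordinary reagent excesses. The adduct, at roughly 450 daltons, should also elute from a DB-5ms, so none of those steps worries me much.

The disulfide addition is less secure. Dimethyl disulfide is normally present in enormous excess, so leftover oleate is unlikely to exhaust it. The competing rates matter more. An isolated cis double bond generally reacts well overnight, but the target's bond is trans and sits beside a bulky, electron-withdrawing acetoxy group, both of which should slow addition. Meanwhile, that allylic acetate is a leaving group exposed to iodine and sulfur nucleophiles for many hours. Substitution, elimination or rearrangement could compete with formation of the calculated adduct. Loss of acetate would give the 10-acetoxy-8-ene and 8-acetoxy-9-ene the same allylic cation, erasing the very distinction being measured.

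Heptadecenoate has no allylic oxygen, so it could give an excellent peak while the target reacts poorly. Blanks would not reveal this, and integrating only calculated ions would hide unexpected products. An isolate making non-allylic isomers could have its products counted efficiently while the best producer looked inactive. Heating for longer might simply increase the side reactions.

A trimethylsilyl ether avoids this chemistry and directs fragmentation itself. For the target methyl ester, I calculate a mass of 384, with loss of the octyl radical giving m/z 271. The corresponding 8-hydroxy-9-ene, 9-hydroxy-10-ene and 11-hydroxy-9-ene should give 241, 227 and 285.

I am fairly confident the written method risks choosing the wrong isolates, though unsure which side reaction would dominate. I would replace acetylation and disulfide treatment with BSTFA silylation, ranking on normalised target signal and its share of the isomers. Because those fragments do not establish geometry, I would confirm the two finalists' purified product by NMR before scaling up.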